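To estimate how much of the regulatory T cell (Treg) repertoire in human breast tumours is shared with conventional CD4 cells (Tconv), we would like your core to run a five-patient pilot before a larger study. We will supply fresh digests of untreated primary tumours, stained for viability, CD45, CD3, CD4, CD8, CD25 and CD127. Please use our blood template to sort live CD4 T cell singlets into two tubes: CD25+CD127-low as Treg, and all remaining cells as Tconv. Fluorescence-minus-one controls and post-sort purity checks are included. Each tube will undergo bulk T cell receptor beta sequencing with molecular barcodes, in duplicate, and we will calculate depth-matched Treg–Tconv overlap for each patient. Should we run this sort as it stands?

The quantity sought is the sharing of clonotypes between two cell types, but the measurement is sharing between two tubes. The question is therefore whether a clone can reach both tubes without containing both types.

Singlet gating and purity checks address doublets and sorting errors. Barcodes, duplicates and depth matching address amplification and sampling. Unrelated cells can share a beta chain, but this should contribute little among expanded clones.

That leaves the gate itself. In blood, most Tconv are resting, so CD25+CD127-low identifies Treg reasonably well. In a tumour, Tconv responding to antigen can raise CD25 and lower CD127. An expanded conventional clone can then place its activated members in the Treg tube and its other members in the Tconv tube. Conversely, Treg with low CD25 fall among “all remaining cells”, while their sisters are sorted as Treg. Both routes create false sharing, particularly in the expanded clones that sequencing detects best.

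Fluorescence-minus-one controls only establish staining background, and misclassified cells would pass a purity check using the same markers. Duplicates would reproduce the error. Once the cells are lysed in bulk, nothing links a receptor to the identity of its cell, so the error could be neither sized nor corrected, and it could rival the true overlap.

A tighter gate would reduce the problem but retain strongly activated Tconv. FOXP3 staining would help, but requires fixation, and activated human Tconv can also express FOXP3. Identity is better judged from many genes, read alongside the receptor in each cell.

The sort should therefore not feed bulk sequencing as it stands. For the pilot, use the two gates only for enrichment, then run single-cell RNA and paired receptor sequencing on both fractions. Calculate overlap between cells classified by a multigene Treg programme, keeping activated Tconv distinct and leaving ambiguous cells unassigned.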